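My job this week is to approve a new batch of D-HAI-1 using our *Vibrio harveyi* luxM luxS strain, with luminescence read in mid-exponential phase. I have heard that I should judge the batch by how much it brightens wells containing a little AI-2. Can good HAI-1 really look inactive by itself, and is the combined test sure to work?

Yes, it can. In one such strain at least, HAI-1 gives about a thousandth of AI-2's light, yet roughly doubles the response to low AI-2. The test works there, but other labs' findings are mixed, so I must check our cells.

I will dilute three independent overnights 1:100 in AB and give each vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both, reading light per OD600 at one mid-exponential time. If the batch induces or boosts light, I will approve it. If it does neither, I will test it on an HAI-1 reporter.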